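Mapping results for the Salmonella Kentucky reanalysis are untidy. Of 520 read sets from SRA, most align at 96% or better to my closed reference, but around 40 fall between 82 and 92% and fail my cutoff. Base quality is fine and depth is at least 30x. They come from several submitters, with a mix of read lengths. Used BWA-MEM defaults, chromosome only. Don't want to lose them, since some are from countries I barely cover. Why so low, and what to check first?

My best bet is DNA absent from your reference, especially plasmids. Kentucky often carries large ones, and small, high-copy plasmids can take a surprising share of reads. Start by comparing reference coverage and SNP counts with your passing samples, then assemble the unmapped reads and run Kraken2 and MOB-suite.

1. Plasmids or prophages leave chromosome coverage normal, with mobile elements dominating the unmapped contigs. Keep these samples.
2. Contamination shows as another organism's chromosome, or as mixed alleles if it is another Salmonella. Filter out foreign reads, but exclude mixed Salmonella samples.
3. Adapter read-through or very short inserts can hide behind good base quality. If few unmapped reads assemble, run fastp and remap.
4. A different lineage or mislabelled serovar gives lower breadth and far more SNPs. Check with MLST and SISTR, since Kentucky ST198 and ST152 are only distantly related, and give each lineage its own reference.

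I would replace the mapping percentage cutoff with roughly 95% of the chromosome covered at 10x, the expected sequence type, and no excess of mixed sites. For an irreplaceable sample that still fails, check whether its BioSample has another run.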